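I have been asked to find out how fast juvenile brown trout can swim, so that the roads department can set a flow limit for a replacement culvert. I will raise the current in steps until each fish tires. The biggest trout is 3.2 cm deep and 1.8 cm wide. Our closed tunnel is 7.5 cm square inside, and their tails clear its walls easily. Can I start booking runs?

Not yet. That trout's cross-section is A = π × depth × width / 4 = 4.5 cm², blocking 8% of the tunnel. This passes the customary 10% rule, but confinement could still cost me about a fifth of the critical speed, even with tail clearance. The standard blocking correction would restore little of that.

The engineers need absolute speeds, so I want about 2% blockage: side = √(A/0.02), rounded up to 16 cm. My fallback is 10 cm, just under 5%. That ceiling is an untested precaution drawn from juvenile carp, so I would check it against the larger section with size-matched trout.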